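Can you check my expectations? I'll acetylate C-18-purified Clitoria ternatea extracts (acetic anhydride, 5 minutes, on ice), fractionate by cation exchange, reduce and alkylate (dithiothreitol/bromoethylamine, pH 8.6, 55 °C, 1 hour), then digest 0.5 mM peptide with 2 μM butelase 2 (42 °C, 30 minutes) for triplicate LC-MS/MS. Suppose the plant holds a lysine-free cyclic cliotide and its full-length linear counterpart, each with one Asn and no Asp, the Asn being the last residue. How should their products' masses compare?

I'll follow each molecule through, calling the cyclic peptide's mass M. Its linear counterpart starts at M + 18.011 Da and has a free N-terminal amine. With no lysine, that is the only amine available to acetic anhydride, so the linear form gains 42.011 Da and the ring gains nothing. Bromoethylamine then adds about 43.042 Da per cysteine to both reduced peptides. Those new amines appear after acetylation, so they stay free and cancel in the comparison.

Butelase 2 should hydrolyse the ring at its single Asn, adding 18.011 Da and exposing a new, unacetylated N-terminus. The linear peptide already ends at Asn and has nothing to cleave. The two now have the same sequence and differ only by the acetyl group.

Could the treatment generate fragments that look like natural truncations? An hour at pH 8.6 and 55 °C may cause a little deamidation, but should break very few peptide bonds. Aminoethylcysteine creates sites for trypsin-like enzymes, whereas butelase 2 prefers Asn and Asp, and there are no internal ones left. Breakage would have to be extensive to remove the full-length pair, which is unlikely. Any new N-termini would also lack the acetyl label.

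I also wonder about incomplete reactions. Unacetylated linear peptide would match the opened ring exactly, and uncut or reclosed ring would appear 18 Da below it. However, terminal amines acetylate quickly in suitably buffered solution, and butelase 2 favours hydrolysis, so I expect these to be minor companions to the main peaks.

The product from the native linear peptide should therefore be 42.011 Da heavier than the product from the cyclic cliotide, or about 21.005 in m/z for doubly charged ions. In MS/MS, its b ions should carry that shift while the y ions match.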